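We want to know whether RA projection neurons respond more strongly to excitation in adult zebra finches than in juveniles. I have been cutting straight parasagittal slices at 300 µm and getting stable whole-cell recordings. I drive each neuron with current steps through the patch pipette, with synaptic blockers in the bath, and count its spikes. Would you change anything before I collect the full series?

Straight parasagittal slicing has a drawback when you measure total HVC input: it severs axons, even though both nuclei sit similarly far from the midline. For that job, you would try a ramp near 26°, dorsal side down, and judge the plane by maximal evoked current.

Your excitation comes through the pipette with synapses blocked, so tract preservation should matter little. Keep your present slices. Choose healthy cells, match temperature and baseline voltage across ages, and compare input resistance, spike threshold and firing rate against injected current.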